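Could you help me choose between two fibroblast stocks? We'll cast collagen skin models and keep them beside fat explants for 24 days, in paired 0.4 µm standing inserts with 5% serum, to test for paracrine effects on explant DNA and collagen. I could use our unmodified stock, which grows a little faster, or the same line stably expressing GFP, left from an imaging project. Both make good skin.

What decides it for me is that your conclusion needs crawling cells to stay put for over three weeks. When travellers resemble residents, a breach goes unseen. Skin fibroblasts on the fat would look like its own stromal outgrowth, boost both measurements and flatter the paracrine explanation.

Take the GFP stock. Fibroblasts can appear in the adjacent insert as early as day 21, even with 0.4 µm membranes, and encase the specimens in cells and matrix. We don't know how, and the record from other labs is mixed, so see whether yours do.

Look for green cells on the floor, walls and explants every week, and again before rinsing at harvest. Fat autofluoresces, so compare with unexposed explants as well as the model. Report how many wells show crossover, and whether the effect survives leaving them out.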